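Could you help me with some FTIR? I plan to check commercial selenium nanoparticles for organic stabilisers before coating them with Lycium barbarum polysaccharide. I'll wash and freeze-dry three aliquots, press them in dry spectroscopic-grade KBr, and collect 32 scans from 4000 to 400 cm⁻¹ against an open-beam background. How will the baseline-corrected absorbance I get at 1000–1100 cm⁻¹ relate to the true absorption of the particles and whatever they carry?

Suppose the particles were wrongly reported to carry an organic stabiliser, with all three aliquots showing a C–O-like band near 1040 cm⁻¹. The step that their agreement cannot check is the pellet, because all three share the same KBr and an open-beam background does not subtract it.

For that to explain the band, the pellet would need to absorb about as strongly as the coating. KBr itself has no vibrational band there, since its lattice absorption lies below the measured range. Adsorbed water appears mainly near 3400 and 1640 cm⁻¹. Sulfate, silicate or organic contamination can absorb at 1000–1100 cm⁻¹, but in clean, dry spectroscopic-grade material this should be roughly a few thousandths of an absorbance unit or less. A substantial coating at normal loading would give roughly hundredths to tenths. The pellet therefore matters only for a feature barely above the baseline, which a blank pellet would resolve.

A second route to error is scattering, since selenium has a much higher refractive index than KBr. However, well-dispersed nanoparticles are far smaller than the roughly 10 µm wavelength. Residual aggregates and pellet reflections mainly produce an offset or smooth slope, which baseline correction removes.

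The opposite mistake, missing a stabiliser, could arise if washing removed it. That is plausible for loosely bound additives, but the spectrum would still describe the washed particles correctly, and those are the relevant material if the same wash precedes coating.

The corrected absorbance at 1000–1100 cm⁻¹ should therefore closely follow the true absorption of the washed particles and whatever they carry, scaled by the amount in the pellet, with no appreciable addition from KBr. Elemental selenium has no fundamental band there, so bare particles should be nearly flat. A clear band indicates retained material, most likely an organic stabiliser if C–H stretches near 2900 cm⁻¹ accompany it.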